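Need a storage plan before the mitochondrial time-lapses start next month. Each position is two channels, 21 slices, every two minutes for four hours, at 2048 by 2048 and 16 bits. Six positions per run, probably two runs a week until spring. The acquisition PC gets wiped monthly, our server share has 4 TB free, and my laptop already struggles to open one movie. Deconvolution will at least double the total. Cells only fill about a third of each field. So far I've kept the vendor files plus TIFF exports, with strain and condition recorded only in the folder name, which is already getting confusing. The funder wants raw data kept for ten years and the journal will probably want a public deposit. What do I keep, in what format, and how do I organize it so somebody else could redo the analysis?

Keep the vendor files as your raw archive and drop the TIFF exports. Each position is about 42 GB, so you'll produce 0.5 TB weekly and fill the share in eight weeks, or four with deconvolution. Request about 15 TB of institutional archive per six months now, with a second copy elsewhere.

Transfer and checksum after every run. Crop the camera region at acquisition where possible, and analyze on the server using losslessly compressed OME-Zarr, which your laptop can open piecemeal. Treat deconvolved movies as temporary, keeping the PSF, settings, software versions, scripts, masks and results.

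Give each run a dated ID with raw, derived and analysis folders, plus one CSV row per position recording strain, condition and settings. Follow the REMBI metadata guidelines, ready for deposit in the BioImage Archive.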